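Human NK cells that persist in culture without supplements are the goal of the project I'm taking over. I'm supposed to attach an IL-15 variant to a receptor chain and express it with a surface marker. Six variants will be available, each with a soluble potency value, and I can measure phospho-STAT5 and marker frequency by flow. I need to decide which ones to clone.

Cloning only the strongest could lose the one that works. With one pair of orthogonal IL-2 variants in cultured mouse regulatory T cells, the weak ligand's receptor fusion sustains cells and the potent ligand's does so poorly, for unknown reasons. Whether IL-15 or human cells behave that way is open, so I need my own comparison.

I'll put weak and strong variants on the same several linkers, since linker preference varies by pair. Marked and unmarked cells will share wells without cytokine, beside receptor-only, starved and fed controls. My score will be the marked fraction on day five of withdrawal over that on day one. Those days come from mouse cells, so I'll check that my starved and fed controls separate by then.

I'll measure phospho-STAT5 early and later in both populations. One positive reading doesn't prove support, and a fusion that feeds unmarked cells can hide its own enrichment. Bcl-2 and dye dilution will confirm the leaders.

I'll clone across the potency range and keep the best-enriching fusion that leaves unmarked cells unstimulated.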